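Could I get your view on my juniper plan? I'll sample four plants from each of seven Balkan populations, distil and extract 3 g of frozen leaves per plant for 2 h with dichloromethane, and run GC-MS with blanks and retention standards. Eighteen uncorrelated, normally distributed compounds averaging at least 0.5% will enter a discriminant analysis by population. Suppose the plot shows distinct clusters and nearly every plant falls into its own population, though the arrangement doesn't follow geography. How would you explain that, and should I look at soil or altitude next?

Let's follow a terpene from leaf to detector. It sits in a resin gland, is immobilized by freezing, may evaporate a little during thawing, and then spends two hours around boiling water, where it may rearrange before dichloromethane captures it. Those changes could mimic population differences if each site's leaves were handled differently, but with uniform handling they should be largely shared.

Our molecule then becomes one of 18 variables describing only 28 plants, and the analysis is told which of seven groups each belongs to. We have just 21 within-group degrees of freedom. With 18 uncorrelated variables, the analysis can almost always find combinations along which each set of four plants happens to huddle together. Even pure noise would give distinct clusters and nearly perfect assignment of the plants used in fitting, in an arrangement unrelated to geography.

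So overfitting is sufficient to explain our plot, and we shouldn't pursue soil or altitude yet. Real differences may exist, but this result doesn't show them. We should refit with each plant left out and compare prediction of those plants with chance, about one in seven, using shuffled population labels to get the null distribution. An unsupervised PCA is a useful companion. If separation survives, environmental explanations become worth testing, ideally with more plants per population.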